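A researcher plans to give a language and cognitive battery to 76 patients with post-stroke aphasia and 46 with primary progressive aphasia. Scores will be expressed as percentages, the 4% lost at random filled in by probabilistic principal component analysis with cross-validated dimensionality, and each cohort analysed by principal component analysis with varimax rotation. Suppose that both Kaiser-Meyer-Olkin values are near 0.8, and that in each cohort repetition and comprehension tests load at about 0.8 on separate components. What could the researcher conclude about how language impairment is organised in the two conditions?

If this conclusion turned out wrong despite good sampling adequacy and cross-validation, where would I look? I'd first suspect the rotation. Varimax makes components uncorrelated by construction, and neither check tests whether the underlying abilities are independent. Could it have split a single severity dimension in two? If severity were all there was, repetition and comprehension would load together, and cross-validation should favour one component. Loadings of 0.8 mean that each component explains about 64% of the variance in its own tests, so a clean split is hard to dismiss as an artefact. The abilities could still be correlated, which an oblique rotation would show, but they would remain distinguishable.

Next I'd wonder about the 46 progressive patients, a modest sample in which minor components could shift. Strong loadings are the ones most likely to survive resampling, however, and Kaiser-Meyer-Olkin values near 0.8 indicate plenty of shared variance. The same split also appears in a separate cohort of 76. I'd be cautious about weak loadings, but I wouldn't expect this separation to disappear.

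Finally, could imputation have built in the structure, given that it uses a related model? It may tidy the correlations slightly, but with only 4% missing at random, it has far too little influence to create loadings of this size.

I think the researcher can conclude that impairment is multidimensional in both conditions, with repetition and comprehension varying along separable dimensions that are reasonably interpreted as phonological and semantic. A single severity scale would describe neither cohort adequately, and the shared pattern is consistent with stroke and degeneration disrupting similar underlying language systems. Because the analyses are separate, their scores are not on a common scale, so comparing where the two groups lie would need a joint analysis, and deciding whether patients form discrete subtypes would need inspection of their score distributions.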